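A dish of malaria parasites can be kept for two months without yielding the intended mutant. The targeted gene then looks essential, although disruption sometimes fails for purely technical reasons. In a family of mostly dispensable genes, such failures may supply most of the apparently essential ones.

Wildlife surveyors face similar arithmetic. Old droppings are occasionally judged fresh, and distant calls are placed inside a plot. Over repeated visits, empty plots seem to be colonised and abandoned. In both fields, an observation with several possible origins is always credited to the interesting one.

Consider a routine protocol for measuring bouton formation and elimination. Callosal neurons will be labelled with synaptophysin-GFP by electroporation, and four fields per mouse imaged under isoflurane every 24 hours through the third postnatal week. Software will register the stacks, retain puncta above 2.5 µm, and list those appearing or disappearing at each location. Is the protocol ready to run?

Nothing in it measures how often a surviving object goes unmatched, and even a modest rate, applied to a large population, yields many spurious events. A vacated location corresponds to the dish without mutants, and a punctum arriving from nearby to the neighbour's call. One relocation supplies both errors, so the axons will seem to rebuild their connections faster than they do.

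The protocol needs revision, because developing puncta move, split and merge on a scale of minutes. Roughly one small punctum in five and one large punctum in ten moves within five minutes, so the size filter leaves the problem in place.

Keep the daily sessions, but count puncta throughout the same volume with fixed settings, and report net density change. Exclude sessions with bone regrowth or shifted punctum brightness. For individual behaviour, record a stack every 30 seconds for up to 30 minutes at each age, scoring steps above 0.1 µm/s as movement, provided that this exceeds stationary jitter.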